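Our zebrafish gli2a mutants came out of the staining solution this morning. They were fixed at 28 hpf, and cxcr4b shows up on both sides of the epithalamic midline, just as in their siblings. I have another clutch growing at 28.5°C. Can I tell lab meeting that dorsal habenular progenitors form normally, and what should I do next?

Calling them normal would credit the habenulae with staining that probably belongs to pineal projection neurons. These can persist without any habenular progenitors, whose own signal at 28 hpf is normally absent or confined to a few cells on the left. Tell the meeting that the question remains open.

Fix half your next clutch at about 36 hpf. Outline the pineal in counterstained confocal sections and score cxcr4b outside it on each side, checking that essentially all stage-matched siblings are positive. Use the other half to confirm with habenular brn3a at 48 hpf.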